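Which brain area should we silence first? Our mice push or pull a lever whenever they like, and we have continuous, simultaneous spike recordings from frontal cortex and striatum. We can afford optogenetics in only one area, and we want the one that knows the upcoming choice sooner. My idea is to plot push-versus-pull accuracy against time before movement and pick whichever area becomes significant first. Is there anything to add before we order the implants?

Your rule could simply pick the slower area. Two areas can distinguish push from pull equally well at movement, and the one that holds its state longer will stay decodable further back. This happens even if neither forecasts anything, because aligning to movement excludes all the times those states passed without one. Cross-validation, causal filters and permutation tests leave that selection untouched.

Base the purchase on a forward comparison.

First, cut windows at evenly spaced times across all waiting periods, using only spikes up to each time. Use identical times for both areas. This is the essential change.

Second, tag each window with the next choice, and with push, pull or nothing within each of several horizons. Leave test frequencies as they occur, and don't bin by time to movement, or the selection returns.

Third, fit models with and without each area's activity. The drop in held-out log loss estimates the information, I = H(outcome) − H(outcome|activity), where H is entropy. Hold out whole blocks and score choice apart from timing, since an area might predict when without predicting which.

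Fourth, compare relaxation times. For each area, cluster population patterns, estimate the transition matrix at step Δt and compute τ = −Δt/ln|λ| from its second-largest eigenvalue by magnitude. Select history length using held-out likelihood and check several state counts.

Fifth, simulate each area's dynamics, releasing movements from choice-associated states through an independent random gate at the observed movement rate. Apply your proposed analysis. If the gap between onsets reappears, it gives no reason to prefer either area.

Favor the area whose forward choice prediction succeeds at longer horizons. Slow states can be truly predictive when waits are comparable to τ. If neither succeeds, these data cannot rank them. The procedure is data-hungry and supported only by simple models, so check that it recovers a predictive signal planted in your simulation before spending money.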